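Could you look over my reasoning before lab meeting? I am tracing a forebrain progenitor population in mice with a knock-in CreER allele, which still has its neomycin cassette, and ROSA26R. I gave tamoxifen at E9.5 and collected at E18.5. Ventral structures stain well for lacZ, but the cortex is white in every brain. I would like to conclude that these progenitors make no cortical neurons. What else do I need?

So far, you have detected no cortical contribution under these conditions. Descendants would also be white if their progenitors never recombined or their reporter was not expressed.

Put your first effort into the driver, as ROSA26R covers most adult forebrain neurons when recombination is adequate. Excise that cassette, which can reduce labeling. Verify Cre activity in the progenitors, then compare E8.5, E9.5 and E10.5 injections. Each labels about 12 to 48 hours later, and being one day late can cost much of the cortical signal.

Because your claim is a negative, also breed a separate cohort with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reveals neurons but not progenitors. Compare it with ROSA26R at E18.5, using the same regimen and section planes. Cortical label unique to Tau suggests that ROSA26R missed it. Verify such label with uninjected controls and a Cre in situ.

There are qualitative signs of such misses in Fgf8-CreER and Fgf17-CreER lineages, even in late embryos, with no known cause. Other labs' results are mixed, so let your comparison decide for your line.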